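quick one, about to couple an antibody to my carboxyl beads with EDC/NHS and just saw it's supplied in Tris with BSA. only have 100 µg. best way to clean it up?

Use a small antibody cleanup kit that specifically removes BSA, and finish in an amine-free buffer. Both Tris and BSA compete for the activated beads, and desalting or dialysis alone leaves the BSA behind. Check that the kit suits your antibody's species, isotype and BSA concentration.

Without a kit, use Protein A or G:

- Bind to about 20 µL of settled resin for 30 to 60 minutes. Protein A suits rabbit IgG, while G is better for mouse IgG1, rat and goat.
- Wash three or four times with PBS, keeping the flow-through until you've confirmed recovery.
- Elute with two or three 50 µL portions of 0.1 M glycine, pH 2.7, straight into a tenth volume of 1 M Tris, pH 8.5.
- Pass through two successive spin desalting columns equilibrated in PBS or your coupling buffer to remove the glycine and Tris.

Expect to recover roughly 60 to 80 µg, and check by A280 (1 mg/mL IgG reads about 1.4). A 100 kDa spin filter is tempting, but clears BSA poorly. Only activate the beads once the antibody is ready, because the NHS ester hydrolyses quickly. If you can wait, a carrier-free version avoids the cleanup losses.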